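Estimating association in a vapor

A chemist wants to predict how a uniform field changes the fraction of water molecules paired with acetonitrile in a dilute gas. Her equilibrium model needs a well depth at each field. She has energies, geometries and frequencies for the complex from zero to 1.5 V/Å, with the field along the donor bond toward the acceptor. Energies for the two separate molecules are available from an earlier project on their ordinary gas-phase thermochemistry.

The monomer energies were obtained without a field, yet molecules leaving this complex remain in one. Both are polar, so using those energies would count their own field stabilization as binding. Because equilibrium constants depend exponentially on energy, the predicted association could be far too high.

Reoptimize each monomer at every field with its dipole aligned. Using basis-set-extrapolated CCSD(T) energies throughout, calculate D(F) = E_water(F) + E_acetonitrile(F) − E_complex(F). This well depth includes deformation and reorientation costs. The equilibrium model must still supply zero-point, thermal and entropic terms, including the field's restriction of rotation.

Do not estimate the depth from the contact's length or stiffness, since neither need follow binding. Check it against the donor O–H shift, ν(F) − ν(0), using free water in the same field as a control. A growing red shift generally accompanies stronger binding above about 0.5 V/Å, but near that field it can appear while D is flat or falling slightly. That pattern rests on few systems, so plot both for this complex and give the model D.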